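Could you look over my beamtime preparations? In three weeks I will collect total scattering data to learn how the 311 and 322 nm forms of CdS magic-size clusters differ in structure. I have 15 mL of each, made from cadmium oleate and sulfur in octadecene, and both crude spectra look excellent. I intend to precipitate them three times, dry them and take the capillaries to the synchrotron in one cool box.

Your excellent spectra were taken before precipitation, which is when oleate-capped clusters can partly become ordinary quantum dots. Those would exaggerate size and order in your data. Remake both batches, preparing the cadmium precursor with phenylacetic acid. Labs disagree about the benefit, so wash and dry an aliquot first, confirming an unmoved peak with nothing new at longer wavelengths.

Rethink the shared cool box, too. Dry 322 nm material can become the 311 nm isomer at 15 °C, while 50 °C reverses this. Control each sample's temperature from drying onward, measure promptly, and recheck absorption afterward.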